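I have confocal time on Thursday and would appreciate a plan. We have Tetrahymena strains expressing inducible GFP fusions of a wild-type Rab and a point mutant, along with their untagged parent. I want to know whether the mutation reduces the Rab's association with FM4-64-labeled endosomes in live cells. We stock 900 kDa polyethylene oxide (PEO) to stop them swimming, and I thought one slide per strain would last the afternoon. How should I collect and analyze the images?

Plan on many fresh slides, because cell selection matters most here. Immobilized Tetrahymena can form apparent multivesicular phagosomes that take up FM4-64 and pass for endosomes. Affected cells multiply in frequency as a mount ages, especially in PEO. If GFP-negative bodies hold a fraction f of the measured dye, its overlap score is multiplied by 1 − f, which could mimic your mutant's expected defect. Bodies with green fluorescence could inflate it instead.

1. Induce just enough to see the pattern. Reduce food vacuole autofluorescence with two hours in 0.2% yeast extract containing 0.003% iron EDTA.

2. Stain with 5 µM FM4-64 for five minutes, pellet, and resuspend. Mix 1:1 with 6% PEO immediately before mounting.

3. Watch a practice slide for phagosome-sized, stained bodies with smaller vesicles inside. Ordinary food vacuoles and posterior endosome clusters do not count. Write down a rejection rule, and set a slide time limit by when affected cells become common.

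4. Start imaging promptly and remount often. Endosomal Rabs show colocalization within ten minutes.

5. Hide GFP so it cannot influence you, and inspect each cell from top to bottom in the dye channel. Accept only cells with few or no such bodies. Reject the others whole, since their other trafficking may also be disturbed. Log rejections and mount age.

6. Acquire both channels simultaneously in single confocal planes, and threshold each separately to keep bright structures. For each channel, divide its summed intensity in pixels common to both masks by its summed intensity in its own mask.

7. The artifact has only been described qualitatively, so plot your own overlap and rejection rates against mount age. If overlap drifts, compare fresh and older mounts at equal times after labeling.

8. Compare rejection rates across all three strains. If only the mutant has the bodies immediately after mounting, report them as a possible phenotype.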